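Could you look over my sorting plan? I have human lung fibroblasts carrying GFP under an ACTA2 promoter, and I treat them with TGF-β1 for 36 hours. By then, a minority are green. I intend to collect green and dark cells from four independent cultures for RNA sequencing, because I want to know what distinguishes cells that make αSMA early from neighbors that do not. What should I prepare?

Green signal arises when an introduced promoter fires and enough GFP accumulates to be detected. The native gene makes αSMA separately, so during induction the protein may arrive first. Your dark cells could include many of the early responders you want.

Prepare a spare culture for fixation at exactly 36 hours, and co-stain GFP and αSMA. Set gates with treated reporter-free cells, untreated cells and fluorescence-minus-one controls.

Measure s, the share of αSMA-positive cells showing GFP; v, the share of green cells containing αSMA; and p, the αSMA-positive share overall. The fraction of dark cells containing αSMA is p(1 − s)/(1 − ps/v).

As a working rule, sort on GFP if s and v exceed 90% and that fraction is below 10%. Otherwise, since early timing matters, fix under RNA-preserving conditions and sort by αSMA antibody with RNase inhibitors, keeping green cells out of the negatives. Test RNA quality, use fixation-compatible kits, and check both fractions for αSMA and ACTA2 RNA.

This concern rests on limited mouse heart evidence, so your pilot may show no delay.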